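A fly geneticist would naturally assume that a rescue which fails with two different genetic switches has really failed. Yet if both switches contain the same regulatory DNA fragment, that fragment can itself disturb the behaviour being scored, for unknown reasons. The second experiment then reproduces the fault of the first.

Eye specialists face something similar when a dark gap near the optic nerve appears in slice after slice of a scan. Conventional optical coherence tomography detects only one polarization of light, and collagen alters polarization, so intact tissue can look missing in every view. In both fields, the repeat keeps the very thing that misleads.

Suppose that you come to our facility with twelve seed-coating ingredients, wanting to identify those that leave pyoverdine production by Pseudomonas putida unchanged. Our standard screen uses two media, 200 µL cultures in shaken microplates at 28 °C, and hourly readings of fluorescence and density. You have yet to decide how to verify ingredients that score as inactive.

Please don't simply book a third medium. That amounts to another switch or another slice, while the plate stays in place like the fragment or the detector. If wells restrict pigment production, possibly through poor oxygen supply, an inhibitor could pass as harmless in every run. Unlike the false gap, such a reading may be true of the wells, so keep it and add a second format.

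In P. aeruginosa, compounds that appear inactive in plates can reduce pyoverdine in flasks. For your species this is a suspicion, which you should test before claiming no effect. Grow 5 mL cultures in 50 mL Erlenmeyer flasks at about 180 rpm, using a screening medium and each ingredient's highest screened dose that permits normal growth. Run matched plates, with at least three biological replicates per format. Divide blank-corrected fluorescence by density, and express it relative to that format's solvent control. If the formats disagree, report both and run dose responses in the one that responds.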